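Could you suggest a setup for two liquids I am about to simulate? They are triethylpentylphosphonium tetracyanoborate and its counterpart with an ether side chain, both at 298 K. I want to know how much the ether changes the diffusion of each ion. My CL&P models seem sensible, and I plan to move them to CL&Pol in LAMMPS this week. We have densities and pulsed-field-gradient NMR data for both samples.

Give the anion atomic dipole moment corrected Hirshfeld (ADCH) charges before you convert anything. With the customary CHELPG set, switching on polarization can aggregate the anions and make all the ions some four to seven times too sluggish. Your two liquids could still come out in the right order, so neither the ether trend nor sensible CL&P results would protect you.

Start from the optimized anion's wavefunction and request ADCH in Multiwfn. It first evaluates q_A = Z_A − ∫w_A ρ dr, where Z_A is the nuclear charge, ρ is the electron density and w_A is atom A's share of the superposed free-atom densities. It then represents each atomic dipole by nearby correction charges that sum to zero. Use the corrected output.

Make equivalent atoms equal, with q_B + 4q_C + 4q_N = −1, and leave the charges unscaled. Put them in both topologies, then generate the Drude particles. Each core plus its Drude should return the ADCH value.

Next, restrict Lennard-Jones well-depth scaling to cation–anion interactions, and verify it in the pair_coeff lines. If cation–cation and anion–anion terms are weakened too, expect low density and diffusion about ten to twenty times too rapid.

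Run both liquids briefly, though long enough to reach diffusive motion, and compare absolute densities and diffusion coefficients with your data. Check also whether short anion–anion contacts in the radial distribution function have grown since CL&P. Should you see clusters and slow motion, repeat with only the anion charges altered. For low density with fast motion, examine the scaling first.

This advice has a narrow basis in two liquids much like yours at 298 K. The suspected cause, a poorly constrained fit for the buried atoms, is unconfirmed, so test both charge schemes if you move to another anion with buried atoms.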